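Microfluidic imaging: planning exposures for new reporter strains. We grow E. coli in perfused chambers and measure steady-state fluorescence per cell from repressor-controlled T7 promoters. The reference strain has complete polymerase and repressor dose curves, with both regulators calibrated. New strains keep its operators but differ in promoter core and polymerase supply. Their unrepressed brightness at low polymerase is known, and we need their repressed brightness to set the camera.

1. Fit unrepressed brightness to β + αx^m/(1 + x^m), leaving m free. Drive x is polymerase level divided by each core's activation constant.
2. Calculate δ = (reference floor − β)/x, because leak surviving excess repressor scales with drive. Reusing the reference floor underestimates strongly driven strains.
3. Predict β + αx^m/[1 + x^m + (R/K_R)^n] + δx at repressor level R. Reuse δ and the reference curve's K_R and n, since these belong to the repressor and operators.
4. Image another core and polymerase level first, because transfer needs checking.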